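Empty selection plates seem to say that *Bacillus subtilis*, deprived of its usual route for assimilating ammonium, cannot evolve another. Yet mutants appear with about fivefold more ammonium. The standard recipe suits the efficient native route, and probably starves the substitute. An input sized for a strong performer can make a weaker one seem nonexistent.

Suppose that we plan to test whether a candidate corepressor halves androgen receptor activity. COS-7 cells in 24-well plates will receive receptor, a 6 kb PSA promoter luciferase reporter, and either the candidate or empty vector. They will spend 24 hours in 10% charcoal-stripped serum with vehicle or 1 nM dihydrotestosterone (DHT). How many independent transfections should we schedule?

Any replicate count assumes that the single input produces a response, and below threshold it will not. Here DHT corresponds to the ammonium, and the promoter may be the demanding route. With almost no induction to halve, a real corepressor would look inert however often we repeated the test.

Promoters can need far more hormone than receptor affinity suggests. In COS-7 cells, PSA can be almost silent at 1 nM yet induced about twentyfold at 10 nM. Laboratories differ on this, so first run vehicle and 1, 2, 3, 5, 10, 30 and 100 nM. Include a reporter with tandem hormone response elements, which should respond well at 1 nM. Choose a dose giving clear but submaximal PSA induction, and calculate replicates from the variation there.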